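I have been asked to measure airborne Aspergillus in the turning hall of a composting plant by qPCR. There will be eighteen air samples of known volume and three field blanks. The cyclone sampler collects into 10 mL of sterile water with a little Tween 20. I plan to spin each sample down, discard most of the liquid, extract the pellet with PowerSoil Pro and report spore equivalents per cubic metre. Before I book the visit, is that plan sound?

The step I need to think about is where I throw something away, because anything left behind before lysis cannot be measured.

That would worry me with adhesive PCR film. Soaking spores off it with acetone or ethanol and extracting the dried residue can lose the whole qPCR signal, whereas bead-beating the film itself can give about as much DNA as film-free spores. The data are limited, and nobody knows why the loss occurs. Direct beating also fails on some adhesives, so an unfamiliar one needs a test with known spores before fieldwork, even if it comes through the beating intact.

My cyclone, though, collects into water. The spores never touch glue, there is no film to discard, and I have no solvent soak. A suspension like this needs only ordinary kit extraction, so these are my steps.

1. I will record the air volume and the final liquid volume for each run, and keep the samples cold.
2. I will mix each sample, centrifuge all of it and draw off the liquid without disturbing the pellet.
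3. I will resuspend the pellet in 800 µL of the kit's lysis solution and move everything into a bead tube.
4. I will beat and purify according to the kit instructions, using one elution volume throughout. The field blanks and an extraction blank get the same handling.
5. I will run the qPCR with no-template controls and standards made from counted spores taken through the same steps.
6. Compost dust can inhibit PCR, so I will add known DNA to an aliquot of each extract. If it amplifies late, I will dilute or clean that extract and retest.
7. I will calculate spore equivalents in the whole sample, correcting for any dilution, and divide by the cubic metres of air drawn.

The plan is sound, and I will book the visit and extract the pellets as usual.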